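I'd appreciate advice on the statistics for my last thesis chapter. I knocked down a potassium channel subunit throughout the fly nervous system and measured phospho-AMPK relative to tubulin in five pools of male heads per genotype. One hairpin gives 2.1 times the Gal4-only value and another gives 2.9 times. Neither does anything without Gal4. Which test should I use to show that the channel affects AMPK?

Head phospho-AMPK can climb to roughly two or three times baseline when fly neurons express a hairpin, including one with no target in the animal. Both your values fit that range, and no test on these genotypes can isolate the channel's contribution. The flat undriven lines show only that expression is needed, and your two hairpins could be provoking the same general response.

Set up fresh crosses that include your driver with a GFP hairpin, matching the vector, hairpin type, landing site and background. Include your current genotypes and two or three driven hairpins against genes unconnected with AMPK. Rear them together, then measure phospho-AMPK, total AMPK and tubulin on common gels.

The contrast to test is each channel knockdown over the GFP hairpin, reported with its confidence interval. Also calculate GFP over Gal4-only, since the artifact's size is not well established. Should the knockdowns clearly exceed all the control hairpins, confirm with a mutant or neuronal CRISPR. Otherwise, write that a channel-specific effect is neither demonstrated nor excluded.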